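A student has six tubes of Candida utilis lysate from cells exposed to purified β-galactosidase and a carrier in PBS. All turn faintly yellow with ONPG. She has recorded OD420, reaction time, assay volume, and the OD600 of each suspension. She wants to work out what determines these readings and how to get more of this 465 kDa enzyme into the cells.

Yellow product accumulates in proportion to active enzyme and time, wherever that enzyme sat before lysis. Thus OD420/(minutes × assay mL × OD600) reflects internal plus surface enzyme per cell, multiplied by its catalytic activity.

Remove the surface term with 1% trypsin for five minutes at 37°C, washing before lysis. Account for catalytic differences by assaying free enzyme in each buffer. The remaining excess over a carrier-free control estimates delivery.

If the wall limited delivery, removing it would raise the reading. With the peptide carrier Xfect, however, spheroplasts and intact cells acquire similar activity, so she should leave it on. The evidence covers few strains and allows small differences.

The terms worth changing are buffer, above all, and growth phase. She should harvest from YPD below OD600 1 and resuspend at 4 × 10⁷ per mL in salt-free 10 mM MES, pH 6.0. She should then complex 4–5 µg of enzyme with Xfect for 30 minutes at room temperature and expose cells for an hour. She can expect roughly double or triple the standard PBS activity, and should verify this side by side.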